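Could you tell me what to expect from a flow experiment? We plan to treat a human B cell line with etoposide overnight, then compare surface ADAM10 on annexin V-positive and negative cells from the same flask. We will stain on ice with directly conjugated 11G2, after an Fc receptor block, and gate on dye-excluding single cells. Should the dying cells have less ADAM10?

Most people would worry about B cells catching antibody through Fc receptors, but your block covers that. I am more interested in your using one recognition site to compare cells whose surfaces are organised differently. An antibody counts only the sites it can reach, so an obstructed molecule and an absent one look alike. On Western blots, protein assemblies that survive detergent can conceal an attached phosphate, which appears once the subunits are separated.

Your annexin-positive cells display phosphatidylserine. In apoptotic T cells, this lipid probably draws the domain recognised by 11G2 against the membrane, and staining nearly disappears although ADAM10-dependent shedding increases. That evidence is narrow, so for B cells I can only suspect the same. I would expect dim cells, which you could mistakenly describe as having lost the enzyme.

Don't let 11G2 alone decide whether they have less. Sort equal numbers of intact annexin-positive and negative cells, label them on ice with membrane-impermeant biotin, then quench and lyse. Capture with streptavidin and blot for mature ADAM10 under denaturing conditions, including no-biotin and cytosolic-protein controls. If the epitope is being hidden, the blot should decline much less than the staining. If both fall alike, real surface loss is likelier. Until then, report your measurement as 11G2 epitope accessibility.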